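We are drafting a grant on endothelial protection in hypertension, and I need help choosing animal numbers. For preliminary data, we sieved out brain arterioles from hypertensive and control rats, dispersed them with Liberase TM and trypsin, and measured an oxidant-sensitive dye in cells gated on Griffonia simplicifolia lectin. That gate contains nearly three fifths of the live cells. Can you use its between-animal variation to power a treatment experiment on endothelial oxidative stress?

I would first establish whose oxidative stress you measured. Your gate probably contains vascular smooth muscle, which this lectin can stain in such rat digests while missing CD31-positive cells altogether. Its use for mouse brain endothelium does not validate it here, and you risk powering the grant on another cell type's variance.

Reports from different groups are mixed, and disease could affect binding, so run a co-stain in both hypertensive and control animals. Combine lectin, anti-CD31, anti-CD11b and a viability stain in channels clear of your oxidant dye. If lectin and CD31 separate, relabel the existing data as presumptive smooth muscle, then verify Acta2 and Myh11 enrichment in sorted cells. If they overlap substantially, treat the old gate as unresolved.

Either way, collect new preliminary readings from live, single, CD31-positive, CD11b-negative cells. Allow for perhaps half as many events as your old gate gave. Take one median dye intensity per rat, and use the standard deviation of those values, with the smallest worthwhile treatment effect, in your power calculation.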